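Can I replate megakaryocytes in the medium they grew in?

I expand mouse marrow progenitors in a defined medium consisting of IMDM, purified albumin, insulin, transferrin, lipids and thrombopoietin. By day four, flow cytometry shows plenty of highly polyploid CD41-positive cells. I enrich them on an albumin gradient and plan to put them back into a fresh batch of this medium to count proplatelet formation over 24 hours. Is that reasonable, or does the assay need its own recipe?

Yes, replate them as planned. A separate assay medium matters when mouse megakaryocytes have matured in serum. In that case, moving them into serum-free DMEM right after enrichment increases the share making proplatelets within 24 hours, probably by holding them in G1. Marrow cells then respond even without the hirudin they usually require. That benefit comes from a single lab and results from others vary, so anyone using serum should check it on split cultures.

Your ingredient list contains no serum, so there is none to withdraw. Purified albumin is not equivalent to whole serum, and the starvation effect gives you no grounds for stripping out your defined supplements.

Wash the enriched cells gently, return them to warm medium with the usual thrombopoietin concentration, and image each hour for a day. Your readout is the number bearing proplatelets divided by all megakaryocytes, times 100. Use three or more independent preparations, keep track of survival and cell numbers, and make sure the processes you score are beaded and tubulin-positive.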